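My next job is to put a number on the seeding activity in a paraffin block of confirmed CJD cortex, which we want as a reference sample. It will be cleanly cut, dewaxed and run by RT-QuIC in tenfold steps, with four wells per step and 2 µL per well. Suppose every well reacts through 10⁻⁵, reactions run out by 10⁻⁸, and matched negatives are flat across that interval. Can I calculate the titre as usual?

A hasty answer would give 10⁻⁵ as the endpoint, when I need the dilution at which half the wells react. That is ordinary titration arithmetic, though. Does embedding require anything more?

I recall that some negative FFPE brains react at 10⁻² to 10⁻³ in at least one assay. That matters when a diagnosis rests on those concentrated wells, and it calls for excluding carry-over and validating a dilution. My block is already diagnosed and will be cleanly cut, and its endpoint would lie beyond 10⁻⁵, where the negatives are flat. Stray reactions at the concentrated end cannot add to wells that are all positive anyway.

So Spearman–Kärber applies. If 10⁻⁵ is the last fully positive step, I sum the positive fractions from that step onward, including it, to get S. The half-positive dilution is 10⁻ˣ, where x = 5 − 0.5 + S. Each 2 µL at that dilution holds one SD₅₀ and about 2 × 10⁻ˣ mg of tissue. I'll report 10ˣ/2 SD₅₀ per milligram.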